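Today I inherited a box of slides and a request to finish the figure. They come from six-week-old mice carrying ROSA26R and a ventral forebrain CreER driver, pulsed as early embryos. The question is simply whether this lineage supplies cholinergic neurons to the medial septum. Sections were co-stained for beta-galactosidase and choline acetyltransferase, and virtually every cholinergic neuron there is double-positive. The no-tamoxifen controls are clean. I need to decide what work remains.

Had these neurons been blank, I couldn't have inferred absence. I'd have checked Cre timing and efficiency first, since well-driven ROSA26R labels most adult forebrain neurons, then tried the Tau-lox-STOP-lox-mGFP-IRES-nLacZ neuronal reporter, which excludes progenitors. Labs' experiences conflict, with qualitative hints of unexplained misses in Fgf8-CreER and Fgf17-CreER lineages even before birth.

But virtually all my target neurons are labeled, so reporter silence isn't hiding the answer, and another cross is unnecessary. I'll verify the overlap myself, divide double-positive cells by all cholinergic cells counted, and report the contribution.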